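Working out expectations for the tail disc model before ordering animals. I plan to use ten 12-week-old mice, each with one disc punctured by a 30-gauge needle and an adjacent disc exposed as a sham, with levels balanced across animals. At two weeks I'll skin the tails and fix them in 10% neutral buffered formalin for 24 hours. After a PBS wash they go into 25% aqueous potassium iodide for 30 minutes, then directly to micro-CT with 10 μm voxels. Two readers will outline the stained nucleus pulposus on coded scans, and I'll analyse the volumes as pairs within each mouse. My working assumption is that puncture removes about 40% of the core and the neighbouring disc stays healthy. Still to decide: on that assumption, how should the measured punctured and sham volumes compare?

I first wonder whether the needle track lets iodide into punctured discs while intact cores remain unstained, since pairing would not cancel that error. The diffusion distance in a skinned mouse tail disc is roughly a millimetre or less. With a tissue diffusion coefficient of roughly 0.0005 to 0.001 mm² per second, the main filling time is several minutes, so 30 minutes should be adequate. To erase the difference, about 40% of each sham core would have to be missed, and a dark centre within a stained rim would be apparent.

I also have to consider composition. Healthy cores contain more negatively charged proteoglycan, which repels iodide, so injured cores could take up stain differently. But 25% potassium iodide is about 1.5 M, well above a fixed charge concentration of a few tenths molar at most. Exclusion should be modest, with uptake mainly following water content, and I am measuring a boundary that small intensity shifts should barely move.

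Could the strong salt shrink intact and punctured cores unequally? It could somewhat, but both are fixed first, and the sham would need to shrink 40% more to hide the injury. That seems unlikely.

On my assumption, I expect the punctured nucleus pulposus to measure clearly smaller, at roughly 60% of its paired sham volume. Ragged boundaries will add scatter, but 10 μm voxels should readily resolve a loss of that size.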